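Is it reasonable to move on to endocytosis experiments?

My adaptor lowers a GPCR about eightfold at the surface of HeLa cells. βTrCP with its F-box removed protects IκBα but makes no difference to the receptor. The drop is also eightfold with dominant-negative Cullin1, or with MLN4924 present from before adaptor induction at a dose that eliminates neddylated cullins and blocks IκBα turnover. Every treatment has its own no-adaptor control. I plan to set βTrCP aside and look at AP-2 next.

Yes, go ahead. The time to distrust a negative result with that βTrCP construct is when an SCF ligase remains plausible, particularly when MLN4924 and dominant-negative Cullin1 both restore the target. The construct can protect IκBα while missing another protein that really depends on βTrCP. In that situation, you would remove both paralogs and restore them singly before deciding.

Your receptor, though, falls just as far with the cullin machinery shut down. Both βTrCP paralogs act through neddylated Cullin1, and you blocked that before the adaptor appeared, confirmed the block, and got the same answer by interfering with Cullin1 directly. You also measured surface receptor against matched baselines. There is no SCF-dependent effect here for the construct to have missed, so making knockout clones would add little.

Deplete AP-2, confirm that transferrin uptake is impaired, and measure the receptor again. Keep dividing the signal without adaptor by the signal with it for each treatment, because disturbing endocytosis can shift resting surface levels. Movement from eight toward one would support a role for AP-2.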